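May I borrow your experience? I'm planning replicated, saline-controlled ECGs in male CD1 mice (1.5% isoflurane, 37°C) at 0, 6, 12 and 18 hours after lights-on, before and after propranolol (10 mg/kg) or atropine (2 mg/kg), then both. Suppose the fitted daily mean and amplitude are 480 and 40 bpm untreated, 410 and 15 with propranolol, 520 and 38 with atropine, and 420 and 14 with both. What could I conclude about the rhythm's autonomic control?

The daily mean and the amplitude answer different questions. Propranolol lowers the mean by 70 bpm and atropine raises it by 40, so both autonomic branches influence rate in this preparation. Amplitude, however, falls by about 63% with propranolol and only 5% with atropine, and adding atropine to propranolol changes little.

One concern is that amplitude might simply scale with the mean, which the drugs move in opposite directions. Proportional scaling predicts about 34 bpm with propranolol, far above the observed 15. Relative amplitudes are 8.3% untreated, 3.7% with propranolol, 7.3% with atropine and 3.3% with both, so the ranking survives normalization comfortably.

A second concern is that isoflurane dampens autonomic reflexes, including vagal control. The response to atropine shows that some vagal tone remains, yet removing it barely alters the rhythm. Anaesthesia therefore limits extrapolation to awake mice without undermining the comparison made here.

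The supported conclusion is that, under these conditions, the daily heart rate rhythm depends mainly on sympathetic, beta-adrenergic signalling. Roughly two-thirds of its amplitude is lost with blockade, while muscarinic input lowers the mean but contributes little to the oscillation. The data do not distinguish rhythmic nerve activity from rhythms in circulating catecholamines or cardiac responsiveness. The remaining 14 bpm, if distinguishable from zero, is a blockade-resistant component, compatible with an intrinsic sinoatrial rhythm but not proof of one.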